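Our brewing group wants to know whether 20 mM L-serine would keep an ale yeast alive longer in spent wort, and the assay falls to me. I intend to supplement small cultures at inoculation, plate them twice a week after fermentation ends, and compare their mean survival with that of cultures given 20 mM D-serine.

That 20 mM control dose stands out. In BY4741 aged in synthetic complete medium, D-serine extends lifespan at 10–30 mM, though not at 5 mM. Ale yeast in wort may respond differently, but similar activity would hide some of L-serine's benefit. I'll therefore age one triplicate batch comprising plain wort and 20 mM each of L-serine, D-serine and sorbitol in separate cultures. Sorbitol will indicate whether any D-serine effect might be osmotic. I'll measure the benefit against plain wort, and call D-serine a negative control only if it matches that baseline.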